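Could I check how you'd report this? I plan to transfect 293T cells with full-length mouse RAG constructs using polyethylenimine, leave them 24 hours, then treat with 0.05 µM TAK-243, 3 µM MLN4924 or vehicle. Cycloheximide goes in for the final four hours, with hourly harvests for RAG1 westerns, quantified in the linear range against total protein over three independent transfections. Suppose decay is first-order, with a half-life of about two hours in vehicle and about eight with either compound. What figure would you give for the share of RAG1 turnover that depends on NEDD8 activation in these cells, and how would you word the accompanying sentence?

Let's convert to rate constants, since parallel decay routes add as rates. In vehicle we have 0.693 divided by two hours, about 0.35 per hour. With MLN4924 we have about 0.087 per hour. The drug therefore removes three quarters of the decay rate.

Could MLN4924 be doing that by blocking ubiquitin activation? It would have to inhibit UBA1 substantially, but it favours the NEDD8 enzyme by a few hundredfold, and at 3 µM in cells, where ATP competes, it largely spares UBA1. TAK-243 at 50 nM likewise favours UBA1, and our NEDD8 figure doesn't rely on that arm anyway. Matching half-lives are what we expect if both enzymes feed one pathway, since neddylated cullin ligases need activated ubiquitin. We therefore have no reason to invoke cross-inhibition, or to add the two effects.

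We should also consider precision, because an eight-hour half-life means only about 29% loss during our chase. Even so, anything from six to twelve hours gives 67 to 83%, so the conclusion holds. Incomplete inhibition would make our figure somewhat low.

We would report about 75% and write: "In cycloheximide-treated 293T cells, MLN4924 extended the half-life of transfected mouse RAG1 from about 2 to about 8 hours, indicating that approximately 75% of its turnover under these conditions depends on NEDD8 activation; inhibiting ubiquitin activation with TAK-243 gave similar stabilisation."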